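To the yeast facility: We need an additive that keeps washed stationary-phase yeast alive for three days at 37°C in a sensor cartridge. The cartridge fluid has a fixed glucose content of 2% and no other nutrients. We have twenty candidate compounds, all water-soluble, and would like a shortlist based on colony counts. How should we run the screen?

Reply: Rejecting candidates under a strong challenge can be misleading, because an overdriven response may stay maximal despite real interference. Yeast killing plateaus near 10 mM glucose, and 2% (110 mM) can mask about three logs of protection, possibly by provoking a more catastrophic death. A search for anything protective should therefore use the lowest fully killing dose.

That masking misleads only if protection at lower glucose matters to the conclusion. Your cells must live at 2%, so a compound that fails there is correctly rejected.

Screen at the conventional 2% alone, in the cartridge fluid. Try each compound at about 1, 10 and 110 mM where solubility permits, alongside untreated cells. Plate at zero and 72 hours, and rank candidates by their improvement in surviving fraction.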